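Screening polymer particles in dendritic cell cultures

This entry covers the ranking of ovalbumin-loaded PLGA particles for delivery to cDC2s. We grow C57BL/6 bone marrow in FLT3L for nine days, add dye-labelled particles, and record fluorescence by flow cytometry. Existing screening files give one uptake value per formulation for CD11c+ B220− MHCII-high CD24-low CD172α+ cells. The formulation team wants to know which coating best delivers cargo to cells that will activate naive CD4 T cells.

Rank coatings by uptake in CD115− CX3CR1− cells. Half or more of the conventional gate can be CD115+ CX3CR1+ DC-lineage precursors, which capture protein and beads avidly but prime poorly. A coating could win the screen by loading the wrong cells.

1. Incubate cells with particles for one hour at 37°C and at 4°C, with fluorescent ovalbumin as a parallel reference. The cold tubes estimate surface binding.
2. Stain for viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, leaving the particle channel free. Work on ice because CD115 is easily lost.
3. Select live singlets, then CD11c+ B220−, MHCII-high and CD24-low CD172α+ events. This does not establish purity, and neither would Zbtb46, which precursors also express.
4. Display CD115 against CX3CR1, with boundaries from fluorescence-minus-one controls. Read double-negative cDC2s separately from double-positive precursors. This step matters most, since precursors can dominate the pooled signal.
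5. Divide cDC2s into CD83− immature and CD83+ mature cells. Both prime CD4 cells well, but mature cells are much better at CD8 priming. Never use CD83 negativity alone, because it enriches precursors.
6. Record subset frequencies for each formulation. Overnight exposure to CpG, LPS or poly(I:C) depletes precursors and increases mature cDC2s, so an adjuvant can shift average uptake through composition alone.
7. Confirm function by pulsing a culture with 100 µg/mL ovalbumin for 30 minutes. Wash, sort, and titrate each subset against 25,000 naive OT-II cells for three to five days. Monitor viability, since precursor death may contribute to weak priming.

Accept modest ovalbumin uptake in cDC2s that prime strongly and form clusters with dendrites overnight. The precursor estimate rests on one laboratory's cultures, so measure it in ours, and test each coating's distribution directly. Label older files "cDC2-gated cells".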